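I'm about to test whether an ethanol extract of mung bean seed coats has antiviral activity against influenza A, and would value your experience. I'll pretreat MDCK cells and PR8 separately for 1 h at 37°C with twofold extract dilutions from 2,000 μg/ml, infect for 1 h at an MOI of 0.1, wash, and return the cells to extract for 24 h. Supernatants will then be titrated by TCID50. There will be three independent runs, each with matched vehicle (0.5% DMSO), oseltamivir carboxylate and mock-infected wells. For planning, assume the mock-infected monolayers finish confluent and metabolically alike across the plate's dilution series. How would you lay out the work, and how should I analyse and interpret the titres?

A yield assay measures the infectious virus accumulated over a few replication cycles, and your extract is present throughout, so effects on virions, entry and replication all count. My first thought is that 2,000 μg/ml could lower yield simply by harming cells. But your mock monolayers stay confluent and metabolically alike across the series, so toxicity is not a credible explanation for a substantial drop.

I'd run about eight concentrations in triplicate, with 0.5% DMSO throughout, the same TPCK-trypsin in serum-free medium, and all controls on each plate. Titrate tenfold dilutions in four to eight wells each, and calculate endpoints by Spearman–Kärber or Reed–Muench.

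Subtract each treated log titre from that run's vehicle value, and report the mean reduction and spread with runs as your three replicates. Fit a dose-response curve for EC90, and report CC50 as above 2,000 μg/ml. A reproducible, dose-dependent fall of a log or more, with oseltamivir working, means antiviral activity in culture. Time-of-addition experiments can then locate the affected step.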